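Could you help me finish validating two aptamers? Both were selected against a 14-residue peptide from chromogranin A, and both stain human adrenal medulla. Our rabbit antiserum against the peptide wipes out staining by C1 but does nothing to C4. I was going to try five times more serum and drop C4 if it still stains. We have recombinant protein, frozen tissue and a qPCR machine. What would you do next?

I would skip the extra serum. Your peptide could hold two epitopes, and if the rabbit ignored the one C4 recognises, a higher dose won't cover it.

First, see whether C4 and the antibodies can share the peptide. Capture the antibodies on protein A beads, wash, and incubate for an hour with or without 3 µM peptide. After three washes, add 1 µM C4 or C1 for an hour. Wash three more times, elute with 0.15 M NaOH and neutralise with equimolar HCl. Using replicate qPCR and a standard curve, calculate the ratio of copies with peptide to copies without. A raised ratio for C4, with C1 near background, supports a second site.

Then stain with 250 nM C4 premixed with 12.5 µM recombinant chromogranin A. Its signal should weaken, while an unrelated aptamer treated identically should stain normally. Finally, immunoblot a C4 pull-down from adrenal homogenate.

Keep C4 if all three agree, although additional targets remain possible. If they fail and the controls work, off-target binding is more likely. Meanwhile, call it unresolved.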